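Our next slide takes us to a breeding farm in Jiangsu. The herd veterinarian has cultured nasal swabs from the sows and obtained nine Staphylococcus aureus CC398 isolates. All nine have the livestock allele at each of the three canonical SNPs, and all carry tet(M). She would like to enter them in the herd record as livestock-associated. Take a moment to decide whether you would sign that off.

You will remember that Chinese pig isolates need care when they type as human. A separate regional animal lineage gives that result, and recognising it takes a tree with local animal genomes, backed by tet(L) and missing immune evasion genes. But look at her alleles. They are the livestock ones, which positively identify the classic lineage, and tet(M) agrees. That lineage occurs in China too. So yes, sign it off. She can record all nine as classic livestock-associated CC398, and she needs no tree to do it.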